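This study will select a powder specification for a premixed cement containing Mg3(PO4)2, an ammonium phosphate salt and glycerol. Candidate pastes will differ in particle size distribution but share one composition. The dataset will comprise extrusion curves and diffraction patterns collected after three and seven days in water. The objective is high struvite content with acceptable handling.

We will default to coarse powder, near 13 µm, substituting about one quarter fines only if handling requires it. Candidates with acceptable plateau force will be ranked by Rietveld struvite fraction, with dittmarite reported separately. Greater surface area will not count as an advantage, because wholly fine powder can leave conversion unchanged while producing dittmarite almost to the exclusion of struvite. Poorer water penetration is the likely, though unconfirmed, cause. We will therefore check both phases in every specimen, however small.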